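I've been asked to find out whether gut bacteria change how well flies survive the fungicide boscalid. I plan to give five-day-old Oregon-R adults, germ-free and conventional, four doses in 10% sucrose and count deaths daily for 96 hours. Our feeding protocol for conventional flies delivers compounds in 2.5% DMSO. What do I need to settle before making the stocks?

My first instinct is to keep 2.5% for comparability. But that level alone kills young germ-free Oregon-R adults on sucrose while conventional flies tolerate it, so I could mistake solvent deaths for lost bacterial protection.

I'll design around 0.25% in both groups, using 25 µL of 400× stock per 10 mL. Even that needs checking, so each group first gets 0%, 0.25% and 2.5% DMSO, three vials each, for 96 hours. Provided the solvent-free flies survive well, I'll adopt one level that the more sensitive group tolerates and make my stocks to suit it.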